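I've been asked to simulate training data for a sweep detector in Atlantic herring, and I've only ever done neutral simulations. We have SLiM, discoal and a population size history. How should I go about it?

I'd use discoal, since it adds sweeps to the neutral simulations you know and handles herring's huge populations far more cheaply than SLiM. Assuming a detector like diploS/HIC:

- Start with neutral runs using your size history and real sample size. A mutation rate of 2e-9 per base per generation and recombination around 2.5 cM/Mb are reasonable, but use the mutation rate your history assumed. Check that diversity and the frequency spectrum resemble your data.
- Split each region into 11 subwindows, perhaps 5 kb each. Central sweeps give the sweep classes, and off-centre ones give the linked classes.
- Simulate hard and soft sweeps, drawing s log-uniformly from about 0.001 to 0.05, fixation times from 0 to 0.05 coalescent units, and soft starting frequencies from 0.01 to 0.2. Time is in 4N generations, while selection is 2Ns.
- If unfixed sweeps matter, also simulate final frequencies from 0.20 to 0.99. Detectors trained only on completed sweeps can call centred partial hard sweeps linked, probably because they resemble sweep flanks. This may not hold everywhere, so test yours. If it misses them, add partial hard and partial soft classes, each with a linked class.
- Aim for 2,000 to 5,000 examples per class, plus a separate test set, applying your real masks and filters.

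Pilot 100 replicates first to check runtime and memory. Diversity should dip centrally and recover towards the edges. If the whole region flattens, widen it or weaken selection.

Use SLiM, with rescaling and tree sequences, if you need background selection or local adaptation with gene flow. Finally, test under a different plausible history, and treat herring's known inversions separately because they can mimic sweeps.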